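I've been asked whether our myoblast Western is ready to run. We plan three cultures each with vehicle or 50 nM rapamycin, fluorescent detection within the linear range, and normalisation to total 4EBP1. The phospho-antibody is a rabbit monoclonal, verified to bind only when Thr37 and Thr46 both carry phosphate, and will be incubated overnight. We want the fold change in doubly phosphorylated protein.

Two sites and one number make me ask whether unlike things are being merged. Whatever changes in only one group looks milder once the others are averaged in. In mouse cortex, for unknown reasons, combined light stimulation and touch give less than the summed response in poorly tuned neurons but not in well-driven ones, so one average shortfall misdescribes them.

For that to trouble me, the antibody would have to see singly phosphorylated 4EBP1 too. A rise in that form could then cover the loss of the double, and I would need to separate them by mass. Ours requires both phosphates, so a molecule that loses either drops out of the signal. The band measures exactly what we want, and I'll run the Western as written.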